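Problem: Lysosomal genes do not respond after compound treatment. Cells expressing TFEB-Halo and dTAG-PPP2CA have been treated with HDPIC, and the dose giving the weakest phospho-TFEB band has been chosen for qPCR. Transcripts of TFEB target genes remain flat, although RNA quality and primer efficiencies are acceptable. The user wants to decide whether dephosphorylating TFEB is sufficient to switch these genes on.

Likely cause: TFEB may never have been dephosphorylated. Chloroalkane bridges between HaloTag and dTAG can deplete TFEB-Halo, so choosing the weakest phospho band may select the dose that leaves the least transcription factor. The qPCR cannot answer the question until this is resolved. Steps 2 to 4 matter most.

1. Build three lines carrying the target with active PPP2CA, inactive H118Q, or the recruiting tag alone. Titrate transduction to equalise expression, since the mutant may be low.

2. Blot a concentration series from each. Calculate abundance as the complete TFEB smear divided by a loading control, and site phosphorylation as phospho-signal divided by total TFEB. Add a lambda phosphatase reference, which runs about 20 apparent kDa lower.

3. Call the result dephosphorylation only where faster migration or a smaller phospho-to-total ratio depends on both compound and active enzyme. A band that dims in all three lines is being depleted by the compound.

4. If dimming is the only effect, replace Halo with bromoTAG and use non-covalent BDPIC, starting at 100 nM for two hours. The same phosphatase acts quickly on TFEB this way, in either tag orientation. Repeat steps 1 to 3, and do not assume that micromolar doses will cause a hook effect. Halo may still suit other substrates, so decide target by target.

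5. Demonstrate the complex by co-immunoprecipitation, and compete the effect away with a 10- to 100-fold excess of a non-degrading ligand for either tag. Expect mobility to recover roughly one to four hours after removing BDPIC.

6. Repeat with endogenous expression, allowing for a smaller shift. Then measure nuclear entry and transcripts as separate outcomes. TFEB can enter the nucleus with little gene induction, so the qPCR may remain flat. With dephosphorylation verified and abundance preserved, that result would now address sufficiency under your conditions.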